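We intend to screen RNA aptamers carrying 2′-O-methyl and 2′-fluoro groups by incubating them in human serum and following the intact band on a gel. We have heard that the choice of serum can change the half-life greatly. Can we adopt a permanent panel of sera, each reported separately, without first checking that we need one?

You can start with a panel straight away, and its first run is the check on whether to keep it.

Serum nucleases cut even heavily modified RNA. For roughly first-order decay, the intact fraction is f = exp(−kt), giving a half-life of ln(2)/k. More nuclease activity raises k, so every half-life describes an aptamer and a serum together. With your chemistry, it shifts more than tenfold between mild and reactive human sera, enough to carry one molecule across a fixed cutoff.

Separating the two contributions requires varying both. Use your usual serum and at least three separate human sera, identically handled and never heat-inactivated. Add a reference with similar chemistry and matching polyethylene glycol status, as a gauge of harshness rather than a pass mark. Incubate duplicates at 37 °C and measure f on denaturing gels at 0 and 15 minutes and 1, 4 and 24 hours. If f finishes above 0.5, report "over 24 hours".

If half-lives agree, one serum is reasonable, though an uncommon harsh one could have escaped you. If they differ severalfold, try the standing panel and watch whether each candidate keeps its rank against the reference.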